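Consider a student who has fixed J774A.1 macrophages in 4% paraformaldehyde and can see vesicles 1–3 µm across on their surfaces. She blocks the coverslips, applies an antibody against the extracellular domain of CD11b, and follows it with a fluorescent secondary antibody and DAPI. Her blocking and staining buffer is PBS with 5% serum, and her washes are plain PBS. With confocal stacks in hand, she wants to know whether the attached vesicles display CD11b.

She should score the stacks as they are and keep her staining protocol. For each cell, she identifies attached vesicles larger than 0.5 µm, excludes bodies containing DAPI-stained nuclear fragments, and looks for a fluorescent rim. An isotype control, prepared alike and imaged at the same settings, establishes the background. Following each rim through neighboring optical sections helps to distinguish it from the cell membrane underneath.

Special treatment becomes necessary when an antibody must reach the inside of a vesicle. That requires permeabilization, and routine detergent concentrations can detach or destroy large vesicles even after fixation, while leaving the cells in place. Here, however, the epitope faces outward and none of the solutions contains detergent. The antibody already has access to its target, and detergent stripping cannot have occurred. Adding even a mild permeabilization step would risk losing vesicles for no benefit.

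Ordinary surface staining with gentle washes therefore answers her question. If the rims are clearly brighter than the control, she can report that those vesicles display CD11b.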